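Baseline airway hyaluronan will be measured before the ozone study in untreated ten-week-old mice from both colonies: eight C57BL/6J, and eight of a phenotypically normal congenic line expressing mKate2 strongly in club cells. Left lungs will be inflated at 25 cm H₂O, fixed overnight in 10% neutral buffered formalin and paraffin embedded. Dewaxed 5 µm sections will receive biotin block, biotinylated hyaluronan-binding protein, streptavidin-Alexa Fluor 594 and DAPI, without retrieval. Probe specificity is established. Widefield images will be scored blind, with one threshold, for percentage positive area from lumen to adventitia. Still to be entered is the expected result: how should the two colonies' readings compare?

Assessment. The expected result depends both on how much hyaluronan the airways contain and on what contributes pixels above threshold. Biologically, there is little reason for the colonies to differ. The animals are untreated, matched for age and on a shared background, and the reporter line is phenotypically normal. Flanking donor DNA or separate housing could have small effects, but neither predicts a direction. In both groups, hyaluronan should lie mainly beneath the epithelium and in the adventitia.

Processing is also unlikely to separate them. Formalin retains hyaluronan imperfectly, but losses should be equal, and a fixed inflation pressure keeps wall geometry comparable. Endogenous biotin is blocked, probe specificity is established, and autofluorescence from elastin and red cells is common to both colonies.

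The reporter, however, is present in only one. mKate2 is excited near 588 nm and emits near 633 nm, so a widefield filter set for Alexa Fluor 594 will collect it efficiently. Paraffin processing often weakens fluorescent proteins, but cannot be assumed to extinguish a stable, strongly expressed one, and there is no heated retrieval step to denature what remains. Club cells make up much of the mouse airway lining, all of which falls inside the scored region. Even modest residual fluorescence could therefore add a broad epithelial band to a thin layer of true staining. Blinding and a common threshold would not remove it, and probe specificity has no bearing on light emitted independently of the probe.

As the protocol stands, the mKate2 colony is expected to read higher despite similar true hyaluronan. This is more likely than not, with the uncertainty resting on how much fluorescence survives embedding. Before the study slides are stained, one section from each colony will be processed without binding protein and imaged at the planned settings. If reporter epithelium exceeds threshold, detection in both colonies will move to streptavidin-Alexa Fluor 750, well clear of mKate2.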